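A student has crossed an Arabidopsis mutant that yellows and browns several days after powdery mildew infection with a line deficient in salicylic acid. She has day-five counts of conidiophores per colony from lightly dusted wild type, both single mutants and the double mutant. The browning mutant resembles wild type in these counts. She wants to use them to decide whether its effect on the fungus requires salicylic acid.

First reinoculate all four genotypes together at roughly 100 conidia/mm² and measure sporulation per leaf area at seven days.

**1. Why can't her existing counts settle the genetics?**

She needs a measurable resistance before asking what abolishes it. Light dusting can postpone necrosis beyond day five, leaving the fungus all the living tissue it needs. Her apparent lack of resistance could be false.

**2. How should she obtain the new values?**

She should stain one leaf from each of at least ten plants per genotype with trypan blue. She then counts mature conidiophores in five random 0.16 mm² fields, including dead or bare ones, and divides each leaf's total by 0.8 mm². She also needs uninoculated controls, a parallel set at 1 conidium/mm² and an independent repeat.

**3. What would support a requirement for salicylic acid?**

The mutation would reduce late sporulation in the normal background but fail to do so in the deficient one. Even if lesions vanished along with resistance, that would not prove that cell death stops the fungus.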